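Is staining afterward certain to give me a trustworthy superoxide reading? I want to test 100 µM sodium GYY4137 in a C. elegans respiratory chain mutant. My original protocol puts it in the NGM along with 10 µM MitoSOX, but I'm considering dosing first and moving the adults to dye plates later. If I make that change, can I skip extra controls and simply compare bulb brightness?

Growing worms on donor and dye together is the standard shortcut, and its weakness is that sodium GYY4137 can quench MitoSOX right there on the agar. You can get nearly invisible bulbs that look like a spectacular rescue of your mutant, without having learned whether superoxide changed.

But no, staining afterward is not certain to work. It's the sensible first attempt, but it hasn't been established that it gives a valid reading. Donor could travel with the worms, and a true effect could wane while they sit on the dye.

Start by finding out how your own reagents behave, as the evidence is qualitative and the cause is unsettled. Leave the worms off a set of seeded plates and give them solvent, GYY4137, solvent with MitoSOX, or GYY4137 with MitoSOX. Copy your original mixing sequence and timing. Take the corresponding no-dye reading away from each dye reading, oxidizing both dye sets equally if the control is too faint. Any clear shortfall with GYY4137 counts as interference. Without one, your original protocol is usable, provided you confirm very dark worms some other way.

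If there is a shortfall, do this:

1. Raise the mutants on donor or solvent, with no dye present.
2. Just before washing, expose some solvent worms to donor for a short time.
3. Wash every group alike, and stain on plates with 10 µM MitoSOX and no donor.
4. Allow 1 hour on seeded, dye-free plates to clear the gut.
5. Image the terminal bulb at fixed settings.

If the briefly exposed worms are dimmer than the solvent worms, the procedure has failed its carryover control. If they match, that's encouraging, but donor taken up during growth could still interfere.

So keep the controls, and don't claim a rescue until you have validated either the new staining procedure or an independent redox sensor with GYY4137.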